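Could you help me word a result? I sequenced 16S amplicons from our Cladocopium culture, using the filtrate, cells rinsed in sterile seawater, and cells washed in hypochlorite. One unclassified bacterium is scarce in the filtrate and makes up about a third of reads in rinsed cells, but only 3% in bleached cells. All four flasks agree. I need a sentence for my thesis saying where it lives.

Write: "This taxon was closely associated with the alga (about 33% of reads after rinsing and 3% after hypochlorite), and its location is unresolved."

Add that the drop fits surface attachment, bleach damage to DNA inside the host, or an internal bacterium with an abundant extracellular stage. Each would recur in all four flasks. Evidence is limited and the DNA damage is unproven, but a true endosymbiont can decline this sharply, so avoid "epibiont." To locate it, use taxon-specific fluorescence in situ hybridization with an antisense control, and inspect orthogonal views of confocal stacks.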